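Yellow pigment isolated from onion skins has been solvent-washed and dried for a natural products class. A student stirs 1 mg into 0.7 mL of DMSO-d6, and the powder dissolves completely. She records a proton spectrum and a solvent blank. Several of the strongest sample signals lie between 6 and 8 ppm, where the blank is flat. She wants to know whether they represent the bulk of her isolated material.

Signal area is proportional to the number of dissolved protons. Suppose a powder contains pigment mass P and freely soluble impurity mass C. If a fraction f of the pigment dissolves, their ratio in solution is C/(fP), an enrichment of 1/f.

For neuromelanin, f is roughly 0.05, magnifying traces about twentyfold and making repeated extraction and diffusion checks necessary.

Her powder dissolved completely, so f equals 1 and nothing is magnified. She should exclude the blank's peaks and assign the dominant signals to the bulk material by their shifts, splittings and integrals.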